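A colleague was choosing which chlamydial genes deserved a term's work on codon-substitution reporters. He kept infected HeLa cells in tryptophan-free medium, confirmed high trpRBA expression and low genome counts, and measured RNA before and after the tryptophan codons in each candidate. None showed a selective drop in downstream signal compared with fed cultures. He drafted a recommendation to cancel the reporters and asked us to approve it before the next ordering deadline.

Flat ratios arise either when a gene is insensitive or when the treatment is too mild to cause downstream transcript loss. His checks cannot separate these cases. Medium alone can push Chlamydia into persistence and raise trpRBA roughly 100-fold, yet miss the ytgCR polarity that indolmycin or interferon-gamma elicits. His screen might therefore have rejected a known responder.

We recommend postponing the decision. He should rescreen with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, keeping vehicle and replete arms, and confirm with titrated interferon-gamma. He should compare 2^(Ct5′ − Ct3′) between arms, using primers that are 95–105% efficient. No candidate should be dropped unless ytgD:ytgA falls relative to controls in the same indolmycin samples. Adding ytgCR would check the treatment difference, for which evidence is still sparse.

Candidates that shift while similarly spaced groEL_1 and ompA assays stay steady merit reporters, which can then test whether the codons are responsible. His current record should read, "No polarity was detected under medium-only limitation."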